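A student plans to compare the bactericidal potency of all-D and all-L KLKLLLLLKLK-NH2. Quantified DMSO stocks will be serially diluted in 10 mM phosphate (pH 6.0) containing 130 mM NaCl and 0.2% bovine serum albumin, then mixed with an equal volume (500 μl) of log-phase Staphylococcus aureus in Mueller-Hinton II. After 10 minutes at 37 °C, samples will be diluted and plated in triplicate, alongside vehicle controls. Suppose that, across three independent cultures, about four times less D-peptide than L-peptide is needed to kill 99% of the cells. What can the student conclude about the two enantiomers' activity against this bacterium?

The student can conclude that the D-peptide is about four times more potent than the L-peptide at rapidly killing this S. aureus strain under these conditions. The comparison uses quantified stocks, the same endpoint and vehicle controls, and it holds across three independent cultures.

Albumin is chiral, so it could in principle bind the two forms differently. To explain the whole gap, though, it or the broth would have to sequester at least three quarters of the L-peptide while leaving four times as much D-peptide free. That is unlikely, because binding of such a simple leucine and lysine sequence should depend mainly on hydrophobicity and charge, which the enantiomers share.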